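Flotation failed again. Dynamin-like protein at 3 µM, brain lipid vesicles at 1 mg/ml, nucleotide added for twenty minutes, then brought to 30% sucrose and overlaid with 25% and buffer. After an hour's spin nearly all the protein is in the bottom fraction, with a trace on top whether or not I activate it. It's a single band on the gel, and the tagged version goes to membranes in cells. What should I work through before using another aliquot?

First check whether your purified protein lacks a membrane anchor that it has in cells. That is my best bet if it came from E. coli, and a single band won't tell you. Look for a C-terminal CaaX motif, as in GBP1, 2 and 5, an N-terminal myristoylation site, or a membrane-binding segment removed from the construct. Intact mass on a few micrograms will show whether it is modified. If a prenyl group is missing, coexpress with the appropriate transferase or modify it in vitro, making sure no tag follows the CaaX motif.

Next, the active state may not survive the experiment. GTP can be exhausted in twenty minutes, and vesicles floating into nucleotide-free layers can shed their protein. Use 1 mM GTPγS or GMPPNP, or 1 mM GDP with 300 µM AlCl3 and 10 mM NaF. Keep that and 5 mM MgCl2 in every layer, and activate only after adding vesicles, so the protein doesn't polymerise on itself first.

Third, confirm that the vesicles float, which costs no protein. Run a gradient with vesicles containing 0.2% rhodamine-PE. Most of the colour should reach the top interface. If it doesn't, extrude fresh vesicles in sucrose-free buffer, layer carefully and brake gently.

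Finally, the membrane may be wrong. Dynamin favours PI(4,5)P2, while Drp1 and OPA1 favour cardiolipin, so let the localisation in cells guide you. Try 5% PI(4,5)P2 or 20% cardiolipin, with salt at 100 to 150 mM.

Once the anchor and gradient check out, split one aliquot between your current and supplemented vesicles, each with and without stable activation, plus an activated sample without lipid. Save a little for a GTPase assay, since inactive protein calls for a new prep. If active protein still won't float, binding may be too brief to survive the spin, so measure it by FRET from tryptophan to dansyl-labelled vesicles. A negative result there would point towards a missing partner, such as the receptors that recruit Drp1.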